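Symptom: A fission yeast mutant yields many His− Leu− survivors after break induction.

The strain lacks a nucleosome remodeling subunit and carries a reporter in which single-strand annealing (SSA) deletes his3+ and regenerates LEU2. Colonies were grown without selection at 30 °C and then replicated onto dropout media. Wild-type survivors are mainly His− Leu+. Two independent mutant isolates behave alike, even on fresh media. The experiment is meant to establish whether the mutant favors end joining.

Possible cause: SSA may have succeeded even though the replica failed to grow. This is sparsely documented, so verify it in each strain.

Action: Leave double negatives unassigned and sequence junctions from at least 10–20 per strain, taken from nonselective plates, alongside parental and Leu+ controls. If fraction f carries the SSA product, estimate SSA as (His− Leu+ + f × His− Leu−) / all colonies, corrected for uninduced background. Only an end-joining junction establishes end joining. Check for delayed SSA by comparing qPCR time courses of product formation and cutting.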